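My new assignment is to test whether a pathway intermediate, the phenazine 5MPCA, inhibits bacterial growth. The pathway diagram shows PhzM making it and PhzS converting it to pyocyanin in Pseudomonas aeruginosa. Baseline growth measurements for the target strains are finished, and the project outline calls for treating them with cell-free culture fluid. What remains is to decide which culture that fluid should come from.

I cannot assume a Pseudomonas phzS knockout accumulates 5MPCA, because its overnight supernatant may contain hardly any. Instead, I will use E. coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. I will shake it overnight in LB at 30 °C, keeping plasmid selection for yield if my targets tolerate the antibiotic. Just before the aerated assay, producer and control filtrates get 5 mM dithiothreitol, since reduction increases activity. Experience varies between laboratories, so I will verify production by LC-MS before trusting any growth curve.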